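Dear student,

Gel droplets serve to carry blood vessel cells onto brain organoids. Choose the gel from a motionless plate assay and you will favor a dilute one, which then falls apart during transfers and shaking. Its strength becomes important only when it is handled.

Similarly, a protein with one altered amino acid may survive heating normally in plain buffer, yet fail sooner in a thick polymer solution, probably because crowding promotes self-association. In each case an undemanding test conceals a weakness.

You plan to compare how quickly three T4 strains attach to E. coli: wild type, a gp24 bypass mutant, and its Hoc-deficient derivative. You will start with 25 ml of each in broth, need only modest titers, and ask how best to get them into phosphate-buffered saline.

Your last strain lacks a part that is easily written off, and such losses can surface once handling gets rough. Hoc counts for little against heat or pH, much as firmness counts for little on the plate. Pumping could expose its absence as shaking and crowding expose those other flaws. In fact, T4 with neither gp24 nor Hoc can lose infectivity on a hollow-fiber cartridge, though mechanical bracing by Hoc remains a guess. One shared filtration protocol could cost you much of that stock.

Please use size exclusion. Equilibrate Sepharose 4B with your saline, load small portions under gravity, pool the void fractions and titer them. Should you ever need the cartridge, try a little beside wild type first, and judge by total infectious phage recovered, since concentration can disguise losses.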